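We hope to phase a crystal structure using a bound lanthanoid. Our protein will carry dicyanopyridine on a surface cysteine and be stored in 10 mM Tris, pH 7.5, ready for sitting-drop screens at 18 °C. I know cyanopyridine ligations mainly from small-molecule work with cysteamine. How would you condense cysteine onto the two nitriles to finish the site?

Your experience comes from a reagent with the same reactive end but a different charge. Such a change can slow a reaction sharply and make the buffer's ion content matter, so familiar concentrations become a poor guide.

Cysteine has a carboxylate that cysteamine lacks, and your storage buffer is nearly salt-free. A few millimolar cysteine there would probably leave the nitriles intact, and you could spend weeks growing crystals with no ordered metal at the tag.

On the protein, prompt double addition takes both salt, which may screen repulsion, and a very large excess of aminothiol. Even with salt, 10 mM cysteine manages just one nitrile overnight. Use 0.5 M cysteine and 300 mM NaCl with 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5. Allow 30 minutes at 25 °C, and verify a further 208 Da before returning to storage buffer.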